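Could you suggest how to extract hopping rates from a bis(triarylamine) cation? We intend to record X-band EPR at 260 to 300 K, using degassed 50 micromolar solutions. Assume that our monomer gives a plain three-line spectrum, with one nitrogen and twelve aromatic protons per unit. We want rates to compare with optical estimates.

Exchange between molecules is the usual concern, but your dilution should make it minor. Watch instead for anything carried unchanged from reference to sample, since fitted values soak up its inaccuracies. A voltage dye, for instance, looks too sensitive when calibrated with overstated sodium and chloride permeabilities.

Your three lines conceal proton couplings that hopping should average. As is probable in porphyrins, I suspect that reusing their width would inflate your rates and spoil the optical comparison.

Even if halved nitrogen couplings fit at that width, you have not shown that protons are irrelevant or exchange is at its fast limit. Measure the protons by ENDOR, exchange the largest couplings explicitly, and refit the monomer's residual width at each temperature. Then fit rates, comparing them with nitrogen-only results to learn your own bias.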